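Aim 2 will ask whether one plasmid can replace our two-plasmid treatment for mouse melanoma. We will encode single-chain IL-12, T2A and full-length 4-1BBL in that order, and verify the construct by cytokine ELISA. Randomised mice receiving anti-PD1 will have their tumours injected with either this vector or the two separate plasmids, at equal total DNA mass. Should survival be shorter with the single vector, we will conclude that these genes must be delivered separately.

Many reviewers would ask whether one group simply receives more DNA, but you have matched the mass. My concern is that one arrangement stands for all single vectors, and it places a type II membrane protein after a secreted one. The positions in a linked frame are not interchangeable, and the later protein can fail to reach the surface with no sign of trouble in the earlier. A ribosome already engaged in secretion may insert it incorrectly, although this has not been demonstrated.

In cultured melanoma cells, your order preserves IL-12 output and nearly eliminates surface 4-1BBL. I would suspect the same in tumours. The ELISA would approve what is essentially a cytokine-only treatment, and shorter survival could lead you to abandon single vectors when only this layout had failed.

Please rewrite the aim around a ligand-first construct. Put 4-1BBL immediately after the Kozak sequence, keep its signal anchor, add no signal peptide and remove its stop codon. Follow with T2A and IL-12, retaining only the p40 signal peptide. The remnant on the ligand's receptor-binding end is a much smaller concern than an absent ligand.

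Before treating animals, compare it with separate plasmids at about 48 hours, using flow cytometry on intact cells as well as ELISA, and then test it in co-culture. It may induce several times less IFNγ, which need not mean worse survival, though evidence on that is thin. In that event, immunoblot for uncleaved product, but keep the construct in the mouse study if both proteins are well expressed.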